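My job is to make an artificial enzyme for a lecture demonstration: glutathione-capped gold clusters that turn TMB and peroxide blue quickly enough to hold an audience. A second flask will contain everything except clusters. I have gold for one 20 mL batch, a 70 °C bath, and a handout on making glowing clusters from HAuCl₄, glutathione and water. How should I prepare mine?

People will ask whether peroxide alone causes the colour, but the second flask answers that.

My own question is whether instructions written for one effect will deliver a different one. Their author had no reason to adjust anything that matters only to my use.

The handout aims at glow and leaves the pH near 2, whereas I need speed. Clusters grown at pH 10 happen to be roughly 30 times faster at much the same size, though the cause is unsettled. Copying the handout could stretch a twenty-second colour change to something like ten minutes.

I'll put 2.00 mL of fresh 20 mM HAuCl₄ into 14.72 mL water, quickly add 3.00 mL of 20 mM glutathione, then add 280 µL of 1 M NaOH. Once it reads about pH 10, it gets 24 hours of stirring in the bath, followed by buffer exchange. On stage, both flasks will be at pH 3, because the colour reaction still needs acid.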